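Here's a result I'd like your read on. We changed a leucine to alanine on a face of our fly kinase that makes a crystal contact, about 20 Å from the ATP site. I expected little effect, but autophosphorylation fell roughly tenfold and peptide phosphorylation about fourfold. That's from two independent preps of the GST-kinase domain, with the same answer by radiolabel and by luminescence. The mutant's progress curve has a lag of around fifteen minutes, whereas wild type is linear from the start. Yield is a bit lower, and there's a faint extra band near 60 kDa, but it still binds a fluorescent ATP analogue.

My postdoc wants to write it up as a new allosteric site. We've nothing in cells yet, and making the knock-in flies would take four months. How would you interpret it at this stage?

My first suspicion is a folding or activation defect, and it's too early to claim allostery. The 60 kDa band could be GroEL, which, with the lower yield, suggests destabilisation. Analogue binding only shows that some molecules are folded.

The lag suggests the mutant starts underphosphorylated and slowly autoactivates. Preincubate both proteins with 1 mM ATP and magnesium for an hour, check phosphorylation by intact mass, and compare peptide rates. Recovery would point to slow activation. Also run sizing and a melt, and identify that band.

Both preps and readouts share GST, which dimerises and may exaggerate a mutant's defect. Compare mutant and wild type with it removed, and as MBP fusions, since cleavage may not undo misfolding.

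If the mutant is well folded and the defect persists, the contact may mediate autophosphorylation in trans. Test the concentration dependence of activation using dephosphorylated, untagged proteins, and mutate the opposing face. I'd hold the flies until those results and an S2 cell experiment agree.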